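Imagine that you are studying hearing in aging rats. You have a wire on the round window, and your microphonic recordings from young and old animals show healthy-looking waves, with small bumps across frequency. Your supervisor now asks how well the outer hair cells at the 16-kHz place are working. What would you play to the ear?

Play a probe near 7.6 kHz, then add a 16-kHz suppressor. Subtract the second probe response from the first, keeping amplitude and phase. That difference tells you about the suppressor's place. Why not probe at 16 too? Because at a tone's own peak, neighboring currents mostly cancel, and those bumps need only a tiny contribution. For a chinchilla at 4 kHz, you'd be left about 18 decibels below the whole response. An octave apart, currents cooperate, and you're only about 8 below. Those numbers aren't established for rats, so measure both arrangements first.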